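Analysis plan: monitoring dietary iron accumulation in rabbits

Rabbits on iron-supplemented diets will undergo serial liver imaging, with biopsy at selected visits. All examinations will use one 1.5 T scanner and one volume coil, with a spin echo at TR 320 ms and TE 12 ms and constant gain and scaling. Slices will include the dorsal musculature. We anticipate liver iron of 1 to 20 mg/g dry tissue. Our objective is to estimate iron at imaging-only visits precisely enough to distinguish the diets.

The primary predictor will be mean liver signal, S, without normalisation. A liver-to-muscle ratio protects against changes in instrument scaling at the price of importing biological and measurement variation from muscle. With a constant setup, short TR and the anticipated concentrations, that price is likely to exceed the benefit. This expectation comes from sparse minipig evidence and may not carry over to rabbits, so the ratio will be evaluated as a secondary predictor.

1. A reader blinded to biopsy values will obtain S from approximately 10 × 10 mm of homogeneous liver on a central slice, excluding vessels and artifacts. A matching paraspinal region will be recorded from the same image.
2. We will estimate ln(iron) = a + b × S by Passing–Bablok regression, with signal untransformed and a negative slope expected. Predicted iron will equal exp(a + b × S). The ratio will receive identical treatment.
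3. Because rabbits contribute repeated observations, final estimates will come from mixed models with a random effect for rabbit and signal-dependent residual variance.
4. The predictors will be judged by residual scatter between 1 and 20 mg/g. The ratio will replace S only if its error is lower. Rank correlation will play no part in selection, as it can conceal differences in precision.
5. Validation will omit all records from each rabbit in turn. Percentage differences between that rabbit's predictions and biopsies will be plotted against concentration.
6. A phantom will be imaged at every session to detect drift. Any change in scanner, coil, gain or scaling will end use of the raw-signal equation, and affected examinations will require a validated reference measure or relaxometry.

The resulting calibration will apply only to this species, acquisition and concentration range. It will not be extended to fibrotic livers or surface-coil images without further validation.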